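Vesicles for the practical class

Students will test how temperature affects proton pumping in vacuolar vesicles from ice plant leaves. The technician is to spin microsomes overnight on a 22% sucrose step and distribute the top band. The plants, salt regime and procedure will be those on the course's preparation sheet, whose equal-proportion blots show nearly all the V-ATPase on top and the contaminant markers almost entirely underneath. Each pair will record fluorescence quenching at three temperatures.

1. Follow the existing preparation sheet. An overnight spin of a salt-tolerant succulent may bring to mind Salicornia bigelovii shoots, whose tonoplast settles at roughly 1.12 g/mL and may be largely missed above 22% sucrose. The sheet's blots settle that question for these leaves under these conditions: the top band has both the yield and the purity required.
2. Prepare the microsomes cold in the listed buffer, to preserve pump activity and stay within the procedure that the blots support.
3. Run the normal overnight step and lift off the top band. A continuous gradient would add work to locate a membrane whose position is already known.
4. Wash in ordinary resuspension buffer, without carbonate or urea. Students will see quenching only if the vesicles remain sealed and the pumps intact.
5. Combine the top bands and mix gently, so that differences between benches do not reflect different preparations. Measure the protein concentration and issue each pair three equal portions on ice, one for each temperature.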